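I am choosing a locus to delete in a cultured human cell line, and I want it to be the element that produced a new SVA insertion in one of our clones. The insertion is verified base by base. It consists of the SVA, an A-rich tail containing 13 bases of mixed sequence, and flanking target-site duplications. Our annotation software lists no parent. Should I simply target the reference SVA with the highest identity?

Check those 13 bases first. SVAs can carry downstream sequence as short as about 9 bp, often their parent's target-site duplication, and genome-wide mapping cannot place anything so small.

Shortlist elements by subfamily and shared variants, including your line's nonreference SVAs. Align the entire insertion to each with its flanks. Look for the 13 bases immediately after the candidate's tail, starting at its own duplication. Try unrelated SVA flanks as well, since A-rich matches arise easily. Prefer a specifically matching candidate over one chosen by identity alone. If none matches, the parent remains unresolved.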